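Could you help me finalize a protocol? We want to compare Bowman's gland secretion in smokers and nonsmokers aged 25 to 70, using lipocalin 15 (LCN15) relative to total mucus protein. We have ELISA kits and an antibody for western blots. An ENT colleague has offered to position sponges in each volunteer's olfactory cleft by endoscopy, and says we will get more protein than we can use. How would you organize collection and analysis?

Any fluid taken from the nose is a mixture of secretions. Bowman's glands release LCN15 onto scattered patches deep in the narrow cleft, while the surrounding respiratory lining adds abundant protein with little LCN15. Your colleague could therefore place a sponge perfectly, recover ample protein, and still collect mostly respiratory mucus.

I would switch to a small head-down lavage. The fluid will be much more dilute, but expect it to be about tenfold richer in LCN15 per microgram of protein, probably because saline pools where a sponge makes little contact.

1. Ask the volunteer to kneel face down and rest their forehead on the floor.
2. Instill 1 mL of saline, warmed to 37°C, into one nostril and have them stay there for one minute. Don't substitute a seated rinse or a larger volume.
3. Have them stand while you catch the outflow in a tube.
4. Freeze it in liquid nitrogen at once, and store it at −80°C.
5. Obtain a respiratory reference by leaving a sponge in the nostril for ten minutes.
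6. Measure total protein in both samples. Begin with 2.5 µg/mL for ELISA or about 2 µg per western lane, and adjust with serial dilutions.
7. Divide LCN15 concentration by total protein concentration, which cancels the added saline.
8. Divide the lavage ratio by the reference ratio. Enrichment should be several dozenfold. If it is poor, look first at how the volunteer was positioned.
9. Compare smokers and nonsmokers with adjustment for age. Older adults can run lower by a third or more even with normal smell.

The evidence behind this advice is modest, so accept your colleague's offer for the first few volunteers. Use the sponge on one side and lavage on the other, and compare enrichment. Sponges also remain an option for anyone unable to kneel, but analyze those samples separately.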